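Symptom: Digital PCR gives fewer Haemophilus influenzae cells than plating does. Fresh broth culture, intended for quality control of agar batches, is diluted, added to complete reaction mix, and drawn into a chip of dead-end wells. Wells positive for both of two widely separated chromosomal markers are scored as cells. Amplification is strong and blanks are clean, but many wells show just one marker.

Possible cause: The reaction mix may be breaking cells open before they reach the wells, allowing their markers to separate. Adding the sample last and hurrying only shortens that exposure.

Remedy: Confine the bacteria before they touch the reagents, so any that burst leave both markers together.

1. Dilute in fresh, PCR-compatible growth medium to about 0.1 cells per well.
2. Draw in the suspension alone, using 2.5 µL for a 12 µL array. Confirm that a second addition will not displace it.
3. Draw in 8 µL of cell-free mix containing 5 µL of 2x master mix.
4. Seal with oil immediately and cycle, starting with 10 minutes at 95°C.

Cells per well equals ln[q0/(qA × qB)], where qA, qB and q0 are the fractions negative for A, B and both.

Confirmation: This remedy comes from work on gonococci, so test it on Haemophilus by comparing both loading orders with plate counts. Also run equally diluted supernatant. If the whole suspension still gives more single positives, suspect remaining handling damage.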